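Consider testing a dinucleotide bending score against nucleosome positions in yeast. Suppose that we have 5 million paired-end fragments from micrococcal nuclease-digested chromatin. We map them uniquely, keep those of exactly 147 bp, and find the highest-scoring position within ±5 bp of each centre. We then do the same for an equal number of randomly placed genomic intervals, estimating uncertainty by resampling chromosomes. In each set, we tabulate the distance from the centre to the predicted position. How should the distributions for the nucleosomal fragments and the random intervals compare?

The first thing to check is whether the length filter leaves enough representative data. If roughly 2–5% of fragments are exactly 147 bp, you retain 100,000–250,000, against about 70,000 nucleosomes in the yeast genome. That gives around 10,000–20,000 observations per offset and counting noise near 1%, somewhat more after allowing for repeated positions and resampling chromosomes. These fragments probably favour neatly trimmed particles, so accuracy may be lower at other lengths. But they also give the best-defined centres, and the selection would have to erase the rotational sequence signal to change this comparison, which is unlikely.

Next, the search could shape the background. Your window holds 11 positions, while a bending score oscillates with a period of about 10 bp. Nearly every window therefore contains one peak, and random intervals meet it at an arbitrary phase. Each signed offset should receive roughly 9–10%, with deviations at ±5 because those positions share almost the same phase and also collect maxima lying just outside the window. Random intervals undergo the same search, so they capture this effect.

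Micrococcal nuclease also prefers to cut at A/T, which places a sequence bias at a fixed distance from each centre. That involves a few dinucleotides at either end, compared with about 14 helical turns contributing to the score. It could alter the peak's height, but is unlikely to dominate a score spread across the particle.

I therefore expect the nucleosomal distribution to peak at or within a base or two of zero and fall towards ±5, while the random distribution stays approximately flat. If you tabulate absolute distances, the random zero bin will be about half the height of its neighbours, since they each pool two offsets. The central excess would show that the score predicts rotational setting, although this narrow window cannot test whether it locates nucleosomes across the genome.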